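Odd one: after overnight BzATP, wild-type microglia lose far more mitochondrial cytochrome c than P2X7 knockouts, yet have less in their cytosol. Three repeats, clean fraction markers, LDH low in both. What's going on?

Most likely the wild-type cells release more cytochrome c but export it in microvesicles, whose loading appears to depend on P2X7, so the cytosol ranks the lines backwards. Low LDH argues against lysis, but not against shedding. Export needs confirming with BzATP, since degradation would look similar.

The other main possibility is that they have fewer mitochondria, through mitophagy or expulsion. First, reprobe for TOM20 and HSP60 at equal cell equivalents. Cytochrome c falling alone favours release, whereas everything falling together suggests mitochondrial loss.

Then spin treated and untreated media at 4°C, at 800 g for 10 minutes to remove cells, then 10,000 g for about 30 minutes. Blot the vesicle pellet for cytochrome c, plus those markers to detect expelled mitochondria.

Sample at 1, 3, 6 and 16 hours, including whole-cell lysate and concentrated remaining medium. An early cytosolic peak supports release. If the total falls, try short MG132 or bafilomycin treatments to distinguish proteasomal from lysosomal disposal.

Compare genotypes by percentage loss of mitochondrial cytochrome c against their own untreated controls, normalised to an unaffected mitochondrial marker, with cytosol and vesicles shown alongside.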